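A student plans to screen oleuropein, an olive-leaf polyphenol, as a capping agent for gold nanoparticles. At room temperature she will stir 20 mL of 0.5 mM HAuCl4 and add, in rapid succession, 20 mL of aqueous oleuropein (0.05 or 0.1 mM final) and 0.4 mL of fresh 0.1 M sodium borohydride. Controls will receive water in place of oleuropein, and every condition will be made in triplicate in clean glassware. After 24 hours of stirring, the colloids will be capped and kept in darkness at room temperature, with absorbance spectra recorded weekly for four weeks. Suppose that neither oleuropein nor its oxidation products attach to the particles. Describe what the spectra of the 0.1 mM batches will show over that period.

The 0.1 mM batches will most likely show a clear gold plasmon band at roughly 510–525 nm that persists for all four weeks, much like the water controls. It may sharpen or shift a few nanometres as the particles age, but it is unlikely to collapse or develop the strong absorbance beyond 600 nm that signals aggregation. Free oleuropein and its oxidation products will add absorbance mainly in the ultraviolet.

One might expect uncapped gold to precipitate, but could the reducing agent itself keep it dispersed? The mixture contains about 0.25 mM gold and 1 mM borohydride, a fourfold molar excess that rapidly produces small particles. Although the leftover borohydride hydrolyses within the first day, borate species and chloride remain, and adsorbed anions leave the surfaces negatively charged. The ionic strength is only a few millimolar, too low to screen that repulsion effectively. Such sols commonly stay red for weeks in clean, closed vessels.

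Oleuropein could reduce some gold before the borohydride arrives, changing the initial particle size and band shape slightly, but the same charge stabilisation would still operate.

Four weeks of steady spectra would therefore not demonstrate capping, because the controls should survive too. To distinguish them, she should challenge both with increasing NaCl concentrations and examine washed particles for bound organic material. If nothing attaches, both should aggregate at similar salt concentrations.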